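**Shaking small fermentations**

When you scale fermentations down to compare strains, shaking can add scatter and shift end products. This is known for Saccharomyces cerevisiae in white grape must in needle-vented 10 mL vials. There, replicates agree best with 5 mL left static, less well with 5 mL shaken, and worst with 3 mL shaken. Results differ between labs, so check your own setup.

Shaking 5 mL usually lowers acetic acid, but a 3 mL fill combined with shaking gives acetic acid and acetaldehyde far above wine levels. Mean CO2 curves at both shaken fills resemble those of agitated 125 mL bioreactors, so validating by those curves alone misses the problem.

**What shaking may be doing**

The fall in acetic acid at 5 mL probably comes from mild aeration. Oxygen uptake is one possible explanation for the scatter and the high concentrations at 3 mL, but shaking might instead act by unevenly suspending yeast and stripping gases. Lower means can also inflate relative scatter.

**Testing static against shaken vials**

For repeatability, start with 5 mL of must, static at 24 °C, in 10 mL vials vented through a 26G needle. Expect tighter replicates, but slower fermentation and different end-product levels than with shaking.

Before screening, run static and shaken (175 rpm) 5 mL vials side by side, plus any smaller fill you plan to use. Use one or two strains with six replicates per condition. Compare means, standard deviations and coefficients of variation (CVs) for kinetics, acetic acid and acetaldehyde.

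If static vials have clearly lower standard deviations and CVs, the advantage holds for you. If only CVs differ, the gap may reflect shifted means. If shaken vials are at least as tight, repeatability is no reason to stop shaking.

Also compare concentrations with ordinary wine, which contains roughly 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid.

**Other fills and musts**

Don't assume that the ranking carries over to other musts, species, vessels, temperatures or shaking speeds. Check first with other fills, including static 3 mL.

**When to keep shaking**

Shaken 5 mL vials resemble agitated 125 mL bioreactors in mean kinetics and, apart from lag phase, in repeatability. Shaking is also fine if you only need an ordinary must fermented dry. However, it strongly shifts aroma esters in white must, possibly through over-oxidation or stripping.

Choose static 5 mL when repeatability matters most and your check agrees, and shaken 5 mL to model agitated fermentation kinetics. When comparing end products, reject any fill that gives concentrations far above wine levels, however normal its CO2 curves look.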